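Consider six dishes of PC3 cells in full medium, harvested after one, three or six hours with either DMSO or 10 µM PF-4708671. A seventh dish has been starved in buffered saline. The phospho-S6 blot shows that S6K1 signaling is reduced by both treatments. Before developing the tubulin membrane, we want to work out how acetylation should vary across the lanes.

Split S6K1 into pools according to Thr389 phosphorylation, because phospho-S6 reports only catalytic output.

Let T be total S6K1, p the fraction phosphorylated at Thr389, and c the cytoplasmic fraction of the remainder. The dephosphorylated, cytoplasmic pool is then D = T × (1 − p) × c. Assume, as a working model, that acetylation increases with D.

Starvation lowers p, so D grows if the other terms hold. Knockdown lowers T, so D shrinks. PF-4708671 blocks catalysis but raises p, so D again shrinks. Acetylation should thus decline across the drug time course and rise with starvation. Reasoning from activity alone would predict two rises, while reasoning from T alone would predict no drug effect.

To test this, blot phospho-Thr389 and total S6K1. Calculate R = acetylated tubulin/total α-tubulin for each lane, then F = R(drug)/R(time-matched DMSO). Expect F below one as phospho-Thr389 accumulates.

This argument supplies only a direction, and its premise is thinly tested. Fractionation, rescue with kinase-dead and Thr389 variants, and treatment of S6K1-deficient cells would help separate it from catalytic or off-target explanations.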